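How much can a silhouette tell you? Purify septins, which are membrane-binding proteins, from bacteria, and micrographs may show evenly spaced lumps along their filaments. You'd take them for protein domains. Yet they're probably bacterial lipid, spaced by the sites that hold it, and you need chemistry to find out.

Or consider plant geminiviruses, whose particles are two fused shells. A mutant that can't make the junction still yields shells in pairs, probably tethered by DNA. Count the pairs and it looks normal. In each case, two different things share a contour, and the expected one gets the credit.

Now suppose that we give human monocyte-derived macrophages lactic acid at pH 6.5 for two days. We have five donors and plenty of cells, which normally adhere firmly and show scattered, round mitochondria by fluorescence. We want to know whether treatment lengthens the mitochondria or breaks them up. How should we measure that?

You'll be tempted by form factor, perimeter squared over 4π times area. But that is pure contour again, blind to what produced it. Our genuine article is a tubule, and our lipid lump or unfused pair is a mitochondrion pinching in two. A circle scores 1, the minimum. Two touching circles, blurred together by the microscope, score 2. You'd announce fusion while looking at division.

So when mitochondria begin as dots, fragmentation can come with a higher form factor, probably because they bud. Chemistry won't help us, since both shapes are mitochondrial. Measure size instead. Fix cells for electron microscopy at two days, record the longest span of 100–150 profiles per condition across donors, and compare distributions as well as donor means. Read smaller profiles as supporting fragmentation, and longer ones with continuous tubules as supporting elongation.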